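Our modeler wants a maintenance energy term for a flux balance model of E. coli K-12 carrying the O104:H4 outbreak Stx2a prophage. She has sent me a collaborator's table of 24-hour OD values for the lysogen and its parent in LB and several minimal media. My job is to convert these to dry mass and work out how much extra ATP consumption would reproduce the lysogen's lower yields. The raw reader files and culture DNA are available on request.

That fit assumes the missing biomass was never made. In plain LB, this lysogen can track its parent and then crash early in stationary phase to about 10-30% of the parent's final OD, apparently through prophage induction. Fitting that endpoint would turn lysed cells into a huge, fictitious ATP demand.

I will first request the full curves and calculate doubling time and 1 − final/peak for every medium. I also need phage and chromosomal qPCR on each exponential starter and final whole culture. Taking ΔCt = Ct(phage) − Ct(chromosome), I get the fold increase from 2^[−(ΔCt final − ΔCt starter)].

Conditions with falling OD and a large increase stay out of the maintenance fit and need a lysis term. Minimal media showing a stable, reduced yield with no increase are my best basis for a metabolic cost.

The crash is thinly documented, so these cultures must decide. I will also warn her against reusing the lysis term for other Stx2a phages, since uninduced 933W lysogens can release no detectable phage.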